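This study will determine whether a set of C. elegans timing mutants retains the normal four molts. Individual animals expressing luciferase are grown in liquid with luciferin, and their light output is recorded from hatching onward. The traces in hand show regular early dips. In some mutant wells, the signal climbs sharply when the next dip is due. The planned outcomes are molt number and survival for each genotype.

The climb occupies the place of a dip, so it may mark a molt with failed shedding of the pharyngeal cuticle. Scoring it as vulval bursting could undercount molts and overstate death. Because the trace alone is not diagnostic, we will stop a run after the climbs and recover animals from their wells, including normal-trace siblings. Agar-grown animals may lack the defect and will not be substituted. Using differential interference contrast, we will check for cuticle attached at the mouth and tissue extruded through the vulva. Confirmed shedding failures will count as attempted molts, reported separately from completed ones.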